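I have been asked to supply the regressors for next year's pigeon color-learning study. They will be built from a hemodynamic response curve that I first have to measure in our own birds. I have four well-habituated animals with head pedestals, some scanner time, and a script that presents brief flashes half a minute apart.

Every later map inherits this curve, and birds with nothing to do will nap through my flashes. Once I have approval, I'll remove water overnight, offer 0.2 ml during each flash without demanding anything, and return the bottles afterward. Banning rewards would buy little stillness, since a rigidly fixed skull hardly shifts during drinking. I'll log jaw movements and take the curve from the entopallium, which is primary visual tissue, because reward recruits many other areas. My regressors will still describe light plus water, and I'll label them accordingly.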